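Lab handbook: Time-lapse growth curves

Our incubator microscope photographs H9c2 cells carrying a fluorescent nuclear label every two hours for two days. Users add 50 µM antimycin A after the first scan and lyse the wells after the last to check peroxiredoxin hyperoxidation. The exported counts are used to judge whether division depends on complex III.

Users commonly trust a plateau that recurs across runs, but runs sharing a vial share its peculiarities.

1. Put vehicle and three antimycin lots, spanning two suppliers, on every plate, because arrest can belong to one lot even at saturating doses.
2. Check oxygen consumption in parallel wells, early and late, to exclude incomplete inhibition.
3. Plot log2(count/starting count) for each lot, because averaging conceals disagreement.
4. Credit complex III only when every lot that blocks respiration flattens the curve. The blot cannot decide this, since lots that permit growth also cause hyperoxidation.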